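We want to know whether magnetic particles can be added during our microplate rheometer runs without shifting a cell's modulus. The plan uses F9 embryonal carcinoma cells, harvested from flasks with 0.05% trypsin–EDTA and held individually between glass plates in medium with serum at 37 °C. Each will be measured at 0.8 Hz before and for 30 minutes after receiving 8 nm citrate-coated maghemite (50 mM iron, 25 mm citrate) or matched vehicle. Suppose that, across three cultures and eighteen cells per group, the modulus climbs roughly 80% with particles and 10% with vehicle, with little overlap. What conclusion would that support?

It would support concluding that these particles, at this dose, stiffen F9 cells within 30 minutes, so you cannot add them during a run and assume the modulus is unchanged.

The vehicle group shares the trypsinisation, citrate, time between the plates and repeated deformation, and together those produce only a 10% rise. Particle-treated cells finish about 1.6 times as stiff as that drift predicts (1.8/1.1). With eighteen cells per group, three cultures and little overlap, the difference is convincing.

Freshly detached cells may take up particles differently from attached ones, but that would matter only if you were extrapolating to labelling in a flask. You are asking about addition in the rheometer, which is exactly the exposure tested, and the shift counts whether the particles act from the surface or from inside.

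Report the particle-to-vehicle ratio of fold changes with a confidence interval that accounts for culture, and take any measurement that needs an unperturbed modulus before the particles go in.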